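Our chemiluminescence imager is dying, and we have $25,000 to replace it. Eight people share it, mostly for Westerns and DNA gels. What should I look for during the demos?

Prioritize faint-band sensitivity and ease of use, tested with your own samples. Your budget should cover chemiluminescence and DNA gels, and I'd ask Bio-Rad, Azure, Thermo Fisher and Syngene for quotes, including demo units and trade-ins.

For each demo, prepare an identical blot with a twofold dilution series, and apply the same substrate just before imaging. Compare the faintest band above background and the range over which signal stays proportional to loading. Match exposure times and note the binning, which buys sensitivity at the cost of resolution. Megapixels tell you little. Also try a weak band beside a strong one, and check saturation warnings and ladder overlay.

Bring your largest DNA gel with your usual stain, and try cutting out a band. Blue light suits SYBR Safe and cloning, while ethidium bromide works best with UV. Confirm that the necessary trays are included.

Then let your least experienced colleague acquire and export an image unaided. With eight users, you'll want unrestricted analysis licenses, 16-bit TIFF export and network saving.

Get the warranty, repair turnaround and annual service price in writing. Fluorescence is worthwhile if you often compare phosphorylated and total protein, but otherwise I'd choose an upgradeable model and a longer warranty. Before signing, ask to keep your favorite for a week.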